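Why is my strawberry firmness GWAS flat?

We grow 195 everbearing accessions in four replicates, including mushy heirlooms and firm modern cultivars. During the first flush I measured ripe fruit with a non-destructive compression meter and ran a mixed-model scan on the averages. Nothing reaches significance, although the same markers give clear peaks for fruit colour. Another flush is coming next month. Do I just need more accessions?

Try changing the phenotype before enlarging the panel. A meter that compresses whole strawberries can miss genetic differences that people detect by judging skin and flesh separately, perhaps because its single number also reflects berry size and water status.

Before the next flush, get your scorers together and agree on two scales of 1 to 9. Rub with a thumb to grade skin from very fragile to very strong, and squeeze lightly to grade flesh from very soft to very firm. Assess three ripe primary or secondary berries per plot on picking day, using the meter beforehand. Model each grade with accession fixed and scorer and date random, then scan the two sets of adjusted means separately.

This advantage has not been widely tested, so verify it. For each measurement, calculate heritability as Vg/(Vg + Ve/r), using genotypic variance, residual variance and replicate count. Also check genomic predictions against held-out means across roughly 100 random 80:20 splits. Keep both grades as your main traits unless the meter does equally well on those checks, even if it correlates with them.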